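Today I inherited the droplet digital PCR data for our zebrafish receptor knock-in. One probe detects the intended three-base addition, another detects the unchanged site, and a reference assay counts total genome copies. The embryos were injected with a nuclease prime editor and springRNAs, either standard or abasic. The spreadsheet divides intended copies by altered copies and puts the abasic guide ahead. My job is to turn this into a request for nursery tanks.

Tank numbers depend on intended copies per reference copy, so I will calculate that first and verify the allele by sequencing. The spreadsheet's ratio can improve just because the abasic guide makes fewer scaffold-containing alleles. Embryos, unlike human cell cultures, do not appear to make correct alleles in their place. What should multiply our usable alleles severalfold is a pegRNA carrying a homology arm near 13 nt. Since that expectation rests on few loci, I will try one in about ten embryos before requesting space.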